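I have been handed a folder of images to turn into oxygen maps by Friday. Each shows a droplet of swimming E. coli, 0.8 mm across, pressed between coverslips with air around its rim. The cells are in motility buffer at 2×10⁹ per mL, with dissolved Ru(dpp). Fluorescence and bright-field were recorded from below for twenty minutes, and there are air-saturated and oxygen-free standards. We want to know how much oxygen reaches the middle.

At 2×10⁹ cells per mL in buffer, oxygen penetrates roughly 2 mm, far beyond this 0.4 mm radius. I would worry in a crowded droplet, where the centre runs out of oxygen and cells stop swimming, sink and dim the dye, imitating oxygen. These cells should stay aerated and suspended, so I have nothing to mask. I will subtract background, divide by the air-saturated signal to get F, and convert the whole droplet. With linear quenching, c/c_sat = (F₀/F − 1)/(F₀ − 1), where F₀ is the normalised oxygen-free signal.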